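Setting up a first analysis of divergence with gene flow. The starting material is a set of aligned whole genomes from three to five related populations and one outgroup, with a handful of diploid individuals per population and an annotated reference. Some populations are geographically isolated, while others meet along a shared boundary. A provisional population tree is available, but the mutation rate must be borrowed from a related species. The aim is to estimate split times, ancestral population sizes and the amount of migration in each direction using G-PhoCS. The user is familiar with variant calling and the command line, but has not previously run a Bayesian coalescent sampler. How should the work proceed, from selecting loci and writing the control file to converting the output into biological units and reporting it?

Start with a small pilot without migration, then add bands in both directions between neighbouring populations. G-PhoCS fixes the tree, so repeat with any plausible alternatives.

- Select several thousand 1 kb loci, about 50 kb apart and 10 kb from genes. Mask repeats, CpGs and poor calls, but keep invariant sites. Two or three unphased individuals per population suffice.
- Adapt the example control file with your samples, tree and bands. Common gamma priors are alpha 1, beta 10,000 for tau and theta (rescale to your diversity and divergence), and alpha 0.002, beta 0.00001 for migration. Enable find-finetunes.
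- Pilot on 500 loci, then run at least three independently seeded chains of about 500,000 iterations, discarding the first 100,000. Look for agreement and ESS above 200 in Tracer. If mixing is poor, run longer or drop bands.
- Undo the print scaling factors before converting. With mu per site per generation, Ne is theta/(4 mu), and split time in generations is tau/mu. Migrants per generation are m times the recipient's theta, divided by four. Bands run from source to target forwards in time.
- If either direction exceeds roughly one migrant per generation, both estimates can vary between chains, probably because such mixed populations retain little signal of direction. Show each chain separately and report high gene flow of unresolved direction, unless chains agree and matched simulations recover known rates and directions.

Convert each posterior sample, then report medians and 95% intervals alongside filters, priors and diagnostics. Show sizes and dates across plausible mutation rates and generation times, since that uncertainty often dominates. Migrant numbers depend on neither.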